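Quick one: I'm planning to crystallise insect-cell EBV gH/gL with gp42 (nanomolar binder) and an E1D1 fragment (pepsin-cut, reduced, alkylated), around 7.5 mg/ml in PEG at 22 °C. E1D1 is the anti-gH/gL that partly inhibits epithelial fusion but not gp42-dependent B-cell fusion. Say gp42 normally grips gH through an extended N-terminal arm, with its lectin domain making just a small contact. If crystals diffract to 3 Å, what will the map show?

Pepsin cleavage, reduction and alkylation give a monovalent Fab′, which binds the same epitope as intact E1D1 with less bulk. If it displaced gp42, the antibody should inhibit gp42-dependent B-cell fusion. It doesn't, so the two should bind together, and your tens of micromolar protein will keep a nanomolar gp42 site occupied.

The map should therefore show elongated gH/gL carrying both partners. The gp42 arm will run along gH as an extended strand of density, with the lectin domain touching over a small patch and the Fab′ at a separate site. At 3 Å you should trace the arm's bound segments and place most larger side chains, though flexible linkers may be weak or missing.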